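Triple the laser power in a two-photon microscope, and many dyes fade at least 27 times faster. The DNA stain DAPI, in fixed specimens excited near 590 nm, fades at most about nine times faster, for unknown reasons. In general, a rule learned on one group credits outsiders with that group's habits.

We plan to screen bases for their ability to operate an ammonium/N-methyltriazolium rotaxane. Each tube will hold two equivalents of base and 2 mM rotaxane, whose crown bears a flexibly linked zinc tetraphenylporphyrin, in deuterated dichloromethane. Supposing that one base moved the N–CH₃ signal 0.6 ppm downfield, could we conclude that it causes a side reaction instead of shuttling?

That verdict would rest on a standard set by differently built molecules, and such standards leave out whatever is new.

| Part | Microscopy | Base screen |
|---|---|---|
| Source | Other dyes | Plain crowns |
| Rule | Fading follows power cubed | Methyl moves upfield |
| Newcomer | DAPI | Porphyrin-bearing crown |
| Wrongly rejected | Faster imaging | An effective base |

The match is one of logic only, and the chemical outcome has to be learned separately.

**What to know.** With a flexibly linked porphyrin, about 0.6 ppm downfield is the normal methyl response to deprotonation. Folding probably holds the porphyrin near the unoccupied triazolium in the dication, giving shielding that shuttling removes.

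**What to do.** Score each base by the triazolium C–H (about +1.5 ppm), its neighbouring CH₂ (+0.7) and the CH₂ groups around the ammonium (−1.2). If these agree, count the base as a success.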